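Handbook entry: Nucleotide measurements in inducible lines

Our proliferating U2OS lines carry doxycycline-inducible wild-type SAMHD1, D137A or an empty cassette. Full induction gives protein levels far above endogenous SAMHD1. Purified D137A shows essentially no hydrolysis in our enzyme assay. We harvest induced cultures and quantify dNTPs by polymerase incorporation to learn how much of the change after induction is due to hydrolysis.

1. Add a D207N line at matched expression as the null control. Its catalytic site is broken, whereas D137A has an activation defect and can still deplete dNTPs when overexpressed. Using D137A as the baseline could therefore understate the effect of hydrolysis.

2. Expect D137A between the empty cassette and wild type. Run a pilot, because the evidence is narrow and laboratories report mixed results.

3. For each dNTP, calculate retained depletion as R = (empty − mutant) / (empty − wild type), with uncertainty across independent inductions. Zero means no depletion and one means wild-type depletion. R is not a catalytic rate, because synthesis and consumption also shape pools.

4. Confirm that D207N is near zero, and verify the ranking by LC-MS/MS to guard against assay artifacts.

5. If D137A exceeds zero, reduce doxycycline and repeat in knockout cells. These checks test two unproven explanations, namely high abundance and help from endogenous subunits.

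6. Assay downstream phenotypes separately, because a mutant can lose one while still hydrolyzing dNTPs.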